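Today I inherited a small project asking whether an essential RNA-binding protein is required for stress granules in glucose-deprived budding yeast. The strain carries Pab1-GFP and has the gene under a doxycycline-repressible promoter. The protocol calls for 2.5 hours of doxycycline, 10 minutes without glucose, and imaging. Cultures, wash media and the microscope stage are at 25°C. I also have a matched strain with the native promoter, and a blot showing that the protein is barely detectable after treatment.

Does the long pretreatment need changing? It would concern me with a temperature-sensitive allele held at 37°C, since an hour there can suppress starvation granules by itself. In that case I would cut the shift to about 10 minutes in prewarmed medium, or try an hour at 33°C.

These cells never leave 25°C, however. The protein is removed by repression, and about 2.5 hours of doxycycline is compatible with granule formation. There is no heat exposure to minimize, and shortening the treatment would only risk leaving protein behind. I will run the protocol as written.

1. I will grow both strains at 25°C, dilute enough that they will still be in mid-log phase at harvest.
2. I will divide each culture, adding doxycycline to one flask and vehicle to the other for 2.5 hours. The native-promoter strain will show any effect of the drug itself.
3. I will save a sample from each flask to confirm depletion in this run.
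4. I will wash half of the remaining cells into glucose-free medium and half into medium with glucose, keeping the drug or vehicle present.
5. After 10 minutes I will image straight away, staggering samples so that none waits. Late images could miss a delay in assembly or catch granules already dispersing.
6. With the labels hidden, I will score at least 100 cells per sample in each of three independent cultures.
7. For each strain and treatment, I will take the starved percentage of cells with foci, subtract the fed percentage, and test those values for a strain-by-doxycycline interaction.

If doxycycline lowers the response substantially more in the repressible strain, I will report that normal assembly depends on the protein. If the response holds up and depletion is confirmed, I will report that losing most of it leaves assembly intact under these conditions. I can start the overnight cultures this evening.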